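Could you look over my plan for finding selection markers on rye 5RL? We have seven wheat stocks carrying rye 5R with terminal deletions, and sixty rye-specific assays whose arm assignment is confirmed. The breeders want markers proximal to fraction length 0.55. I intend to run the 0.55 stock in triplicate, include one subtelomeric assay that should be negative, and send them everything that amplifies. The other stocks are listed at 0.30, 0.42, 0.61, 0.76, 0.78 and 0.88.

Spend those replicate wells on the less deleted stocks. A chromosome that looks simply truncated can carry a small reattached distal segment, as wheat 4AL-13 does. Markers on it would amplify in all three replicates, and your control would reveal it only by happening to lie inside it.

1. Run the 0.55 stock beside at least the 0.61 and 0.76 stocks, and preferably all seven. The 0.30 and 0.42 stocks alone cannot settle this, because absence there mimics a location just inside your boundary.

2. Accept a marker as proximal only if the 0.55 stock and every less deleted stock tested are positive.

3. Where the 0.55 stock is positive but less deleted stocks are negative, place the marker using the others. Retest single exceptions, and give a shared exception its own bin.

4. Arrange the stocks so that their retained marker sets nest with the fewest conflicts. Trust that order over the labels, especially for 0.76 and 0.78.

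Check your chosen markers against a rye assembly or genetic map before sending them.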